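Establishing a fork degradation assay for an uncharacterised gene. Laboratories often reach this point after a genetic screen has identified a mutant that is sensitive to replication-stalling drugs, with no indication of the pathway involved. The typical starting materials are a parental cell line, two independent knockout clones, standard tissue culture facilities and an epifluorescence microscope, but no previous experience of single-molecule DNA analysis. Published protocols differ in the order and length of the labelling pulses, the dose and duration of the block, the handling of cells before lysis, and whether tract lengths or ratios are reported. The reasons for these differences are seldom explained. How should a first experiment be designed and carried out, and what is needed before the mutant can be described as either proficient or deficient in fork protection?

Label first, then stall, and compare IdU/CldU ratios, which correct for fork speed.

- Pulse with 25 µM CldU, then 250 µM IdU, for 20 minutes each. Wash and give 4 mM hydroxyurea for five hours.
- Harvest immediately into cold PBS to prevent restart. Lyse about 2,000 cells per slide in SDS buffer, tilt, fix, acid-denature and immunostain.
- Test the parent, both clones and a BRCA2-depleted control, with and without hydroxyurea, scoring 150 two-colour tracts blind in three experiments.

Deficiency requires a hydroxyurea-dependent fall in both clones, typically from 1 to 0.7 or below, rescued by re-expressing the gene and ideally by nuclease inhibition. Proficiency under these conditions requires stable ratios while the positive control degrades. One surviving nascent strand can hide degradation, so ratios should also match the parent's when permeabilised cells are digested with S1 nuclease before spreading. If they do, test fork restart next. If they fall, confirm exposed nascent DNA by non-denaturing IdU staining, since S1 also cuts gaps.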